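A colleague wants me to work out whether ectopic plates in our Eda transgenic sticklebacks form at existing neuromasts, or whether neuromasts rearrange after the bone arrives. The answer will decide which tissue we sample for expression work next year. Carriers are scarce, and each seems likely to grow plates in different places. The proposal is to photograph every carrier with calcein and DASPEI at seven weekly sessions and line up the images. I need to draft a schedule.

Seven DASPEI baths for one growing fish is what stands out. Weekly calcein is fine, but repeated DASPEI makes neuromast labelling erratic in young sticklebacks. There's little beyond anecdote behind that, and labs' results conflict, yet an unlabelled neuromast could look like rearrangement and misdirect our sampling.

Because carriers are scarce and I want individual histories, I should test first. I'll stain spare non-carriers with 0.025% DASPEI in embryo medium for 15 minutes weekly, for all seven sessions. Each time I'll compare counts and brightness with those of stage-matched siblings having their first bath, handled, anaesthetised and imaged identically. My fallback is one DASPEI stain per carrier, after calcein, across a range of sizes, with plates followed in separate calcein-only fish.

Is that fallback sure to work? No. It's a usable design, but it isn't proven better than others, and it can't show an individual neuromast moving.

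I'll book the pilot now. If both groups label well and agree throughout, I'll follow individual carriers. If both fade, I'll examine stage, handling and dye. If only restained fish fade, I'll breed more carriers and use the fallback.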